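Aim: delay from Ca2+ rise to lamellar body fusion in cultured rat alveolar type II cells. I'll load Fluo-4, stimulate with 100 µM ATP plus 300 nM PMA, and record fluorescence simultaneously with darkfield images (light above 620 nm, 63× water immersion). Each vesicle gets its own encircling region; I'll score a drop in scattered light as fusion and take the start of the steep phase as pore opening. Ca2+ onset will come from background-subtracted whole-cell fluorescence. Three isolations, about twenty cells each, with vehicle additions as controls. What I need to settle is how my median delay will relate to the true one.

The straightforward expectation is that my median will be close to the true delay. Lamellar bodies scatter strongly because they contain tightly packed lipid. Once a fusion pore opens, the contents begin to hydrate and loosen, and the scatter falls. This does not have to wait for surfactant release, which can take much longer. Fluo-4 responds within milliseconds, and recording both signals simultaneously puts them on the same clock. The red illumination is also well clear of Fluo-4 excitation and its main emission.

What could undo this is counting vesicles that dim for another reason, such as drifting out of focus, leaving their region or changing internally. To shift the median appreciably, these would have to make up a sizeable share of scored events and occur systematically earlier or later than real fusions.

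That is unlikely here. Lamellar bodies are large and move slowly, and each has its own encircling region. Axial movement gives gradual blurring, lateral movement is visible in the images, and focus drift or an addition artifact affects many vesicles together. None closely resembles a steep, lasting drop in one stationary vesicle. Intracellular remodeling should be rare over the recording compared with the exocytosis driven by ATP plus PMA, and the vehicle additions will show the background rate of dimming. A few miscounted events would move a median only slightly.

The remaining timing uncertainty is about a frame at each onset, plus any brief lag between pore opening and the optical change. That is small against fusion delays spread over seconds to minutes.

The straightforward expectation holds. My median should match the true Ca2+-to-fusion delay for the events in the recording window, to roughly the time resolution of the measurement, with no correction needed. I'll report it with the interquartile range and the median for each isolation.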